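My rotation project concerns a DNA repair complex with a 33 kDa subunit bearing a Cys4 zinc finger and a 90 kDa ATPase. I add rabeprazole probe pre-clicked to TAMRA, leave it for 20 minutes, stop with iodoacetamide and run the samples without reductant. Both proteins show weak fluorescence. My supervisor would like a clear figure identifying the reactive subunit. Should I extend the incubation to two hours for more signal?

A longer incubation gives free cysteines more time to break the probe's disulfide linkage, either shedding the dye or acquiring it themselves. By the time your iodoacetamide arrives, that exchange has already had 20 minutes. The useful change is to have a thiol blocker working throughout a much shorter reaction.

Start with 10 µL of complex at 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, containing no reductant or chelator. Add an equal volume of freshly dissolved 40 mM N-ethylmaleimide (NEM). Allow 10 minutes on the bench, then pipette 10 µL of 3 µM probe directly into that mixture. Stop at 2.5 minutes with non-reducing loading buffer.

The finger can still be labelled because zinc shields its ligands from most alkylation while apparently activating the probe on the spot. Shielding is imperfect, so do not prolong the pretreatment or read brightness as occupancy.

How much your complex will benefit is uncertain. Test 0, 1, 10 and 50 mM NEM, and make the figure with the lowest dose giving one clean band.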